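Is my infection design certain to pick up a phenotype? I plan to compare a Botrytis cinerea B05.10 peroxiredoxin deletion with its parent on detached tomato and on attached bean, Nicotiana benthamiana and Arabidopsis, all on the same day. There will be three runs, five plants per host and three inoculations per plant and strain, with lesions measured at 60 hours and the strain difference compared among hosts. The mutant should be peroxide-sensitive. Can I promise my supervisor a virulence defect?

No, you can't promise one, although your design is the right one. It protects you from a real false negative. Detached tomato can conceal most of the weakness that B05.10 antioxidant mutants show on the three attached hosts, especially when SOD1 is missing. Those hosts also differ from one another: ap1 is attenuated on bean and N. benthamiana but infects Arabidopsis normally.

Your mutant, however, may have no defect to reveal. The cat2 deletion is peroxide-sensitive in culture yet unaffected on all four hosts, and ccp1 is weakly affected at most. Your plates therefore won't predict the outcome.

Add sod1 as a control, so that you can see whether each run exposes a known defect. Use ungerminated conidia at 100,000/mL, because pregermination makes the parent more tolerant of reactive oxygen species. Fit the strain × host interaction, accounting for run and plant, and estimate the difference on each host.

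Go ahead. If sod1 is attenuated on attached leaves and your mutant closely matches the parent everywhere, report the gene as dispensable on these hosts.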